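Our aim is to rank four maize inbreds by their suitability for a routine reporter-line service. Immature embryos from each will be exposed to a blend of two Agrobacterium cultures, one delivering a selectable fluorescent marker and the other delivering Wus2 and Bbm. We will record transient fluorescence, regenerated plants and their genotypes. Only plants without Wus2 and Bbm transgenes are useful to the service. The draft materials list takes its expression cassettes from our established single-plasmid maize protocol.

The inherited Wus2 cassette will be inspected first and, if driven by Axig1, replaced. All inbreds will receive PLTP:Wus2 with PLTP:Bbm. Our useful plants originate in marker-only cells, so nearby cells must produce enough WUS to stimulate them. Weak expression that serves the single-plasmid protocol could leave every inbred near zero here, making the ranking meaningless.

For each inbred and batch, we will calculate independent, marker-positive, morphogene-free events per embryo infected. PCR will establish which genes are present. Junction analysis by adaptor-ligation PCR, with a wild-type control for each inbred, will prevent clonal shoots from being counted twice. Inbreds will be ranked on this rate, with its uncertainty, and transient fluorescence will serve solely as a delivery check.

If delivery is good but marker-bearing shoots are absent throughout, we will investigate Wus2 expression before calling any inbred recalcitrant. Maize work supports strong expression in this role, but yields in these inbreds are unknown. A small first batch, including each culture alone, will therefore set the final embryo numbers.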